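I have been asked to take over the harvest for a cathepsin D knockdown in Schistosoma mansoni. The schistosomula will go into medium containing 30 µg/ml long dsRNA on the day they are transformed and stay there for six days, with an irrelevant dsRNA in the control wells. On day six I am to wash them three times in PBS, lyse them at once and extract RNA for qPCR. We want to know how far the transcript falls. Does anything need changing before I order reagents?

The wash comes on day six, with nothing after it but lysis. That timing matters, because washing can ruin this kind of experiment. If newly transformed worms are electroporated and rinsed straight away, gut transcripts barely fall and tegument transcripts drop by only about half. Strong knockdown depends on the dsRNA that stays in the medium, probably because the worms swallow it.

My worms will already have had their whole exposure, though, and they will have no time in clean medium to recover. The wash costs me nothing. It also removes serum and free dsRNA, which I would rather keep out of the extraction. So the job runs as follows.

1. I will set up about 400 worms per well in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA, with matching wells for the irrelevant dsRNA.
2. I will leave the dsRNA in for all six days and look the worms over before harvest, since unhealthy cultures would make expression hard to interpret.
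3. I will collect each well separately and wash three times in PBS, handling target and control worms alike.
4. I will remove the last wash, add lysis reagent immediately, extract the RNA and treat it with DNase.
5. I will make cDNA from equal amounts of RNA and run qPCR with primers outside the region covered by the dsRNA, so that any carryover cannot be counted as transcript.
6. I will normalise to a stable reference gene and express the result relative to the irrelevant-dsRNA worms.

For a gut target I would expect to lose more than three quarters of the message. Labs do not all get the same results with this delivery, so I will check ours in two independent batches. I am keeping all three washes and ordering the reagents for the protocol as written.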